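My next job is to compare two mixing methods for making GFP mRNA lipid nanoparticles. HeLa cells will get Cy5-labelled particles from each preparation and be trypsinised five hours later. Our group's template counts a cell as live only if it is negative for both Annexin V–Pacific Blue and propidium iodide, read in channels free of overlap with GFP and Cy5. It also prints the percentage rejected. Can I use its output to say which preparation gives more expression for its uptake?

Each point on a Cy5-against-GFP plot will come from a cell that has been through both particle exposure and harvest, and some will arrive with compromised membranes. After LNP treatment, such HeLa cells form a group with reduced forward scatter, almost ordinary uptake and next to no early GFP. Had I been relying on eFluor 450 and a loose scatter gate, around half of that group could have stayed in my denominator. A more damaging preparation would then have looked worse at producing expression in healthy cells.

What settles it for me is the template's definition of live. Propidium iodide with Annexin V marks that entire group, so requiring both to be negative already removes it. The printed rejection percentage will show whether one preparation is harsher. That leaves me with a routine comparison.

First, I'll dose replicate wells with equal amounts of encapsulated mRNA, include untreated and single-colour controls, and confirm that the preparations have comparable label brightness.

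Second, I'll harvest at five hours and keep the cells unfixed. Each sample gets 100 µL of binding buffer with propidium iodide at 5 µg/mL and our titrated Annexin V, for 20 minutes in darkness at room temperature. I'll top up with 400 µL of buffer and go straight to the cytometer with no wash.

Third, I'll apply the template's debris, singlet and double-negative gates identically to both preparations, taking the Cy5 and GFP thresholds from untreated cells.

Finally, I'll collect the percentage expressing and the background-subtracted GFP and Cy5 intensities, then compare GFP at similar levels of uptake. Each result will carry its rejected fraction, so readers can weigh expression against damage.

I'll use the template as it stands and rank the mixing methods from its output.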